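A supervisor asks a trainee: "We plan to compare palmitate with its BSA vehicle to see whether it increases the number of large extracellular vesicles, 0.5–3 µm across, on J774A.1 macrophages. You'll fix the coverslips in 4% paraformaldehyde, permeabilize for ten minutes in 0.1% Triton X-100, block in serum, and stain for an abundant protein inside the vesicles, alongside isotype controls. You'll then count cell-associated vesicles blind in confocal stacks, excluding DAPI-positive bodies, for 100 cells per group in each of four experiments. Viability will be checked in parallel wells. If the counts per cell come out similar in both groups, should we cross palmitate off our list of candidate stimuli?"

To cross palmitate off, we need similar counts to mean that similar numbers of vesicles were there before staining. Blinding limits scoring bias, isotypes reveal nonspecific staining, and DAPI exclusion with viability checks helps against debris from dying cells. Confocal imaging can resolve objects this size, and four experiments should reveal a large, consistent increase.

Now let's follow one vesicle through the protocol. Paraformaldehyde crosslinks proteins but leaves most lipids unfixed. We then add Triton at several times its critical micelle concentration for ten minutes. A cell survives as a recognizable object because it has a dense, crosslinked protein scaffold. A large vesicle with little cytoskeleton and a slender attachment may collapse, lose its contents or wash away. An abundant marker helps only if it stays in place. Protein-dense vesicles may well survive, but we have no evidence that those induced by palmitate would be of that kind.

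We could therefore remove the extra vesicles and count a similar resistant remainder in both groups. Treating the coverslips identically would not rescue the comparison, and the isotype and viability controls would look perfectly normal. Even nonzero counts would not tell us what fraction we had lost. How severe the loss would be for these particular vesicles is a guess, but detergent acts directly on the structure we want to count.

So we should first image vehicle and palmitate coverslips live with a membrane dye, then follow the same fields through fixation and Triton. If the vesicles persist and stain, similar counts would be reasonable grounds to drop palmitate for this endpoint at this exposure. If they disappear, we make the comparison live. Until we know, the risk of a false negative is too high to cross it off.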